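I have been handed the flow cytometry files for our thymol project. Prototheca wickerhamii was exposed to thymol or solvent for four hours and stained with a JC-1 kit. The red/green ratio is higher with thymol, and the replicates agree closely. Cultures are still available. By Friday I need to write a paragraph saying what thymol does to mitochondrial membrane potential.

I cannot call this hyperpolarization yet. In this species, CCCP, an uncoupler that should collapse the potential, can also raise the ratio. The evidence is thin and the cause unknown, so I need to see how our cells respond. Close replicates only show that the shift repeats.

I will stain solvent, thymol and several CCCP doses together, keeping unstained treated cells for background. For each replicate, I will calculate background-corrected R = red/green, then F = R(treated)/R(solvent), and inspect each channel too.

CCCP gets read first. An F clearly below 1 provisionally supports the usual interpretation. An F near or above 1 leaves the direction unknown. Flipping the scale would be no remedy, since the dye might not be tracking potential.

Propidium iodide and DCFH-DA, in separate aliquots at the same dose and time, will check permeabilization and oxidation. Claiming a direction, though, requires a second potential probe that passes its own uncoupler control.

If Friday comes first, I will write: "Thymol increased the JC-1 ratio. The assay was unvalidated and has behaved paradoxically in this species, so whether and how potential changed is unknown."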